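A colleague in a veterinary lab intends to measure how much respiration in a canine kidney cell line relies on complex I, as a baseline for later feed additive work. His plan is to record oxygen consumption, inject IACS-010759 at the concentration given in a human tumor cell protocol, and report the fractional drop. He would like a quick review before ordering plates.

Borrowing the protocol's dose is the usual first choice, but incomplete blockade would understate reliance on complex I. Among human and mouse cancer lines, acute blocking doses differ severalfold for this drug and about twentyfold for another. Canine cells need their own check.

He should titrate above and below the planned concentration and select the lowest that abolishes FCCP-stimulated respiration. However high it seems, specificity depends on whether isogenic complex I knockouts grow as well with it as with vehicle. Approve that dose if they do, and otherwise change dose or inhibitor.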